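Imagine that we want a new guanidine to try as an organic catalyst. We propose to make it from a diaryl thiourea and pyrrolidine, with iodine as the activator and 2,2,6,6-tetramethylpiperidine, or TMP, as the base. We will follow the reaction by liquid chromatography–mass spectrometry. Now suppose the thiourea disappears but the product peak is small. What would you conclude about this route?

Blaming pyrrolidine could make you abandon a usable route. When iodine joins Fmoc-protected morpholino thymidine thiourea to morpholino uridine in dichloromethane, TMP itself reacts, giving the major side products and less guanidine. Excess N-ethylmorpholine raises that yield. We can't assume our thiourea does likewise, so we run two small reactions, one with TMP and one with excess N-ethylmorpholine. We compare crude product peaks against an internal standard and seek the TMP adduct at a neutral mass of thiourea + 107.16 Da. If N-ethylmorpholine gives clearly more product, we switch.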